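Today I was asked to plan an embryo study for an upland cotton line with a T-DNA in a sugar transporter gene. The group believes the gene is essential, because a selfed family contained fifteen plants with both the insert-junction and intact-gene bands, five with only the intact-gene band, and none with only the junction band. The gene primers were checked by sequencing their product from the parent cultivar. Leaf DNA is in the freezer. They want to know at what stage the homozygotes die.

Before dissecting ovules, I need evidence that anything dies. With disomic inheritance, the probability of no homozygotes among fifteen carriers is (2/3)^15, roughly 0.2%. Luck is a poor explanation, but the homozygotes could be alive and mislabelled.

This cotton has A and D subgenomes. The parent cultivar offers the primers a perfect template, which can swamp the other copy. A homozygote offers no amplifiable target, so the homeolog may take over and give an identical-looking band. Their primer check could never have shown that.

Here is my order of work.

1. I'll align the gene with its homeolog and any paralogs, and mark diagnostic bases inside the amplicon. If there are none, I need a different interval.

2. I'll try amplifying both insertion junctions and record any failure.

3. I'll sequence the intact-gene band from all fifteen carriers and compare it with each copy and the genomic portion of the junction product. This is the deciding step. A target read supports hemizygosity, while consistent homeolog bases point to a living homozygote.

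4. If homeolog reads appear, I'll move the primers' 3' ends onto more distinguishing bases, widening the interval if needed. The suspects must lose the band and their hemizygous siblings must retain it. One homozygote becomes our negative control.

5. Since the project hangs on this, I'll also run the junction PCR on about sixteen unselected selfed offspring of a suspect. A homozygote gives no negatives, whereas a normal hemizygote gives at least one 99% of the time.

Living homozygotes would remove the reason for the embryo study. If all fifteen reads are on target, I'll suspect an abnormal insertion, especially if one junction fails. A lethal deletion or rearrangement would be plausible, though unproven. I would want an independent allele before blaming the transporter.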